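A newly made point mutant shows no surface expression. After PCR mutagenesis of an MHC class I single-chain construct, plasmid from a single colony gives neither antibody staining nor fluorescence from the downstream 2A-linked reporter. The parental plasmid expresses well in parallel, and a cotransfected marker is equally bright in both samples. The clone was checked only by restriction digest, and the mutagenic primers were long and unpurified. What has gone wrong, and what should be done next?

Your clone most likely has a frameshift introduced by a mutagenic primer. Long, unpurified oligos often carry single-base deletions, and one would eliminate both the class I protein and the downstream reporter. A substitution that merely prevented folding should leave the reporter fluorescent, and the cotransfected marker argues against poor transfection.

Send this clone for whole-plasmid sequencing, which will distinguish the main possibilities:

- An indel or stop codon within the primer sequence points to a faulty oligo molecule. Sister colonies will often be correct.
- Tandem primer copies, or bases missing at a ligation junction, point to the mutagenesis reaction. Screen more colonies, and switch from fully overlapping to partially overlapping primers if duplications recur.
- A mutation elsewhere in the reading frame or a small promoter deletion suggests a PCR error. Pick another clone or subclone a verified fragment into the parental vector.

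Miniprep four to six more colonies now and sequence them alongside it, since a digest misses such small changes. Transfect a fully correct clone next to the parent.

If all are faulty, reorder PAGE-purified primers or use shorter back-to-back ones of about 25 to 35 bases, with a high-fidelity polymerase, no more than 25 cycles and DpnI digestion. Should a verified clone restore the reporter but not staining, try a second antibody to distinguish epitope loss from failed surface expression.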